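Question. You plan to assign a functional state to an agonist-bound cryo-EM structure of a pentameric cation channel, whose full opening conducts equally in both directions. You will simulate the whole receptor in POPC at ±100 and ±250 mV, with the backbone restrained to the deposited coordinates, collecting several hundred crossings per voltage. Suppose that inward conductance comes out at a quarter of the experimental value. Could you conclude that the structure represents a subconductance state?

Model answer. Poor sampling is the obvious concern, but counting noise on several hundred crossings cannot explain a fourfold shortfall.

More important is that a restraint needed in one region is applied everywhere. Flow through passages in series can be limited by any of them, and a passage that starts too narrow stays so if its walls cannot move.

Here the restraint keeps the pore open, but also fixes the extracellular domain, where ions may enter mainly through fenestrations between subunits. If that domain is too compact, the pore is starved of incoming cations. Inward current can fall severalfold while outward current looks right, so a fully open pore could be mislabelled as a subconductance state.

The assignment is therefore unsupported, because an open pore does not guarantee open entrances. Release the backbone gradually, and run about four 1 µs replicates without backbone restraints or voltage, keeping the agonist weakly tethered. Once domain RMSDs and fenestration radii have levelled off, choose at least two snapshots with hydrated pores, before seeing their currents. Restrain each backbone to its own snapshot at 5 kcal/mol/Å² and repeat the voltage runs, with the deposited structure as a control. Fit the two polarities separately. If constricted entrances caused the shortfall, inward conductance should rise in the snapshots with wider fenestrations.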